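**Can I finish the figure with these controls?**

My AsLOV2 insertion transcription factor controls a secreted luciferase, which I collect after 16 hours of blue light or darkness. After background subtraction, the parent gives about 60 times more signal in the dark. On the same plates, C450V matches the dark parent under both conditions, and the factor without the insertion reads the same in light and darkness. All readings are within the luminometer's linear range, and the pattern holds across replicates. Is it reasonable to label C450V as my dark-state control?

Yes, use it. The concern with overnight exposures is that C450V can keep switching, sometimes tenfold or more, even though it cannot form the flavin adduct. That is why Q513L is the better starting choice for an untested fusion. Your C450V, however, matches the dark parent in both conditions at your actual light dose, so residual switching is not affecting this assay.

The matching output also rules out a dead protein, and the linear readings rule out a detector ceiling hiding a response. Your insert-free control gives no sign that light alone changes the reporter.

Make the figure as planned. Plot absolute light and dark signals for all three constructs, show the replicates, and give (dark − background)/(light − background) for each. State the intensity and duration in the legend. You have no need to clone another mutant.

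These mutants behave differently in different labs' hands, so your own comparison is what counts. Repeat it if you move the insertion, brighten the lamp or lengthen the exposure.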